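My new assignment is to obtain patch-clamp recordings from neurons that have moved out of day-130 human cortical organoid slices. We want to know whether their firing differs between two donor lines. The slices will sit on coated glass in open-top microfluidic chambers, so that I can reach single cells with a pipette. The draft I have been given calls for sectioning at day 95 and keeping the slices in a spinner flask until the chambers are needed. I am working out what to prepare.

Five weeks in a spinner flask is what catches my eye. Every recording depends on a cell leaving an attached slice, and the practical record is clear that fresh slices take hold on coated glass while slices floated for days or weeks do not. Perhaps the cut face seals over, although nobody has tested that. As drafted, I would reach the rig with no cells to patch.

I assume the early cut is meant to prevent core necrosis. However, I only need a living edge. The dead middle of a cortical slice generally comes away at sectioning or a few days later, and what remains sticks down and sprouts. I will tolerate the necrosis and plate the rings too.

I am rewriting the draft so that both lines stay uncut until day 130. With the chambers already coated, I will make 200–250 µm slices, rest them for 1–3 hours in the incubator, and plate. I will check attachment after changing the medium on day two, inspect outgrowth on day four, and then book the rig.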